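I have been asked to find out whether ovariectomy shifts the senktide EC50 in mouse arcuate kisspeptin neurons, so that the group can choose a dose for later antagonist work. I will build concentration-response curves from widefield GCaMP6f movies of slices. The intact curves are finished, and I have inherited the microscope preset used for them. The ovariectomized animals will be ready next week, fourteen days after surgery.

Most people would reuse the preset, normalize each curve to its maximum and fit. But these neurons can be several times brighter at rest after ovariectomy, without evidently more indicator or more baseline events. My upper plateau could then be the camera's ceiling, which would pull the fitted EC50 downward and give us the wrong dose.

I will therefore pilot the top concentration in both groups and read the raw peak intensities. Evidence on the size of the brightening is thin, so I cannot simply borrow a correction factor.

If no single illumination keeps intact signals clear and ovariectomized peaks unclipped, I will retain the preset's exposure and gain and match baseline histograms by changing the light. My starting target is a 90th percentile below roughly 30% of camera range. I will log measured power, compare bleaching and check the old movies for clipping too.

Only then will I fit (F − F0)/F0 against concentration. Because F0 is resting fluorescence, a smaller fitted maximum could merely reflect a brighter baseline.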